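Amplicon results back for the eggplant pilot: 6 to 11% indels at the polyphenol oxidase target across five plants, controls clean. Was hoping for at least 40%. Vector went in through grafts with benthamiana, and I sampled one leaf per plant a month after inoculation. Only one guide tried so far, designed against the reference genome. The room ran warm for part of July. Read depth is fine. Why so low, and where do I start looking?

My best bet is that the vector reached the eggplant unevenly, and one leaf at one month caught mostly uninfected cells. With clean controls and 6 to 11% in all five plants, the system works. Keep those plants, remove some mature eggplant leaves, and pinch the tips to force new shoots you can sample.

Check which partner was on top. With eggplant mottled dwarf virus vectors, tobacco edits better as the rootstock under an inoculated benthamiana scion, probably because it gets more thoroughly infected. That may not hold for eggplant or your vector, so if eggplant was the scion, compare both orientations next round, keeping leaves and buds on the rootstocks.

Next I'd suspect the guide, since activity varies widely. Eggplant also has several similar polyphenol oxidase genes, so your primers could be counting copies the guide can't cut. Check your control reads today for paralogs and for cultivar differences in the target or PAM. Copy-specific primers or a corrected guide would fix those.

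The warm spell comes third, and matters most if it overlapped the first two weeks after inoculation. Many viral vectors accumulate poorly in the upper twenties Celsius and above, so hold the room around 22 to 25°C. Vectors can also lose their inserts as they spread, which calls for fresh inoculum from the verified clone.

To separate these, sample an old leaf, a middle leaf and the newest growth from each plant, plus the benthamiana. Split each sample between amplicon sequencing and RT-qPCR for the vector, and run an RT-PCR across the insert. If editing tracks vector level, work on delivery. Plenty of intact vector with little editing points to the guide, while a shortened product means insert loss. Abundant vector in benthamiana but little in eggplant puts the bottleneck at the union or in the eggplant itself.

For the next round, I'd compare three guides and sample at four and eight weeks, pooling punches from several young leaves. If editing stays low and you want edited plants, regenerate from your best leaves and genotype the shoots. Infected cells may regenerate poorly, so budget for about half the leaf frequency. At around 10% in leaves, screening 100 to 200 should give you several carrying edits, though many may be heterozygous or chimeric.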